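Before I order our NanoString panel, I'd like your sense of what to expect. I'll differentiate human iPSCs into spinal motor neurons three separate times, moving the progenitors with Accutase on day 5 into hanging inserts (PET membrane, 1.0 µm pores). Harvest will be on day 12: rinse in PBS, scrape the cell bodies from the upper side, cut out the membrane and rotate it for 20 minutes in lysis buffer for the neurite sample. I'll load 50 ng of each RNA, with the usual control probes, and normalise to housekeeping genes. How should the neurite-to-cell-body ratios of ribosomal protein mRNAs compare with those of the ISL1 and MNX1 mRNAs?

Let's start with what the ratio measures. We load equal RNA, so we're comparing each transcript's share of its compartment. Ribosomal protein mRNAs are stable and typically well represented in neurites, whereas ISL1 and MNX1 encode nuclear transcription factors and their messages should stay mostly in the soma.

Could cell bodies spoil that contrast? Nuclei will rarely squeeze through 1.0 µm pores, but we lyse the whole membrane, so any RNA-rich somata missed by scraping join the neurite sample. Suppose, purely for illustration, that the true ratios are 2 and 0.2. Even if somata supplied a fifth of our neurite RNA, we'd measure 1.8 and 0.36, still a fivefold gap. Carryover would have to dominate the sample to erase it, which is unlikely with thorough scraping.

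Our housekeeping transcripts may also be unevenly distributed, but that multiplies every ratio by the same factor and cancels when we compare genes.

So we should expect clearly higher neurite-to-cell-body ratios for ribosomal protein mRNAs than for ISL1 and MNX1, roughly severalfold. The former will probably sit near or above 1 and the latter well below, depending on the housekeepers. If neurite ISL1 or MNX1 counts fall to negative-probe background, we report those ratios as upper limits.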